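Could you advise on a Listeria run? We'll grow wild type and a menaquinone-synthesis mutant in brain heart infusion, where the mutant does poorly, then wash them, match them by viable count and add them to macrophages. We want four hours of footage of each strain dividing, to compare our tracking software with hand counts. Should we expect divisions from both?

The thin mutant culture might suggest that you'll add too few bacteria, but matching viable counts deals with that.

You are also filming soon after a transfer from rich conditions, when cells still benefit from their previous feeding. These mutants can multiply normally in macrophages for hours despite their broth defect, probably using menaquinone acquired beforehand. That misleads anyone who takes the growth as evidence of dispensability or host supply, a claim that needs a cofactor-limited preculture and an add-back control.

Your comparison, though, is between two ways of counting the same footage. A division is equally useful for that wherever its menaquinone came from. Expect both strains to divide within your window, so grow them in broth as planned and score the same frames by hand and by software.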